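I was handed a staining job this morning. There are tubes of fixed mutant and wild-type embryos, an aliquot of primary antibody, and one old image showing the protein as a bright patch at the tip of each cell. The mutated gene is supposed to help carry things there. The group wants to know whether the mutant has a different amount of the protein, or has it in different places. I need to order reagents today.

The natural first move is to buy a dye-conjugated secondary and compare pictures. But what could that show me? The tips may fill up even with poor transport, and the thin pool in the cell body may be invisible in both genotypes. I could report no difference while missing the main phenotype. I have to see that pool in wild type before I can ask whether it is gone.

I'll order biotinylated secondary, avidin-biotin-peroxidase reagents and fluorescent tyramide, to use in that order with washes between. My starting points are secondary at 1:250 overnight in the cold, premixed complex at 1:100 without azide for 25 minutes, and tyramide at 1:50 for 20 minutes.

The evidence for this is slim, so I'll pilot both stains on wild type. If the conjugate shows every pool, I can skip amplifying. Otherwise I'll find conditions that lift cell bodies above background before the reaction plateaus, and use them throughout. I also need no-primary and target-deficient embryos. Tips get scored from the conjugate, and cell bodies get relative scores only, since tyramide is nonlinear.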